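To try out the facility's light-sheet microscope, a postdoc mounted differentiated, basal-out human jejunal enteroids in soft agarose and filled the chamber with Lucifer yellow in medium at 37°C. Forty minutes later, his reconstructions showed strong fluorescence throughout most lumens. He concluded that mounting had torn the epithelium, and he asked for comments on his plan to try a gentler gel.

These volumes do not establish damage. In basal-out enteroids, apical transporters face the lumen, and one of them, probably BCRP, can concentrate Lucifer yellow behind sealed junctions. A tear alone would only bring the lumen toward the bath concentration.

Before changing gels, he should ask whether mounted enteroids keep the dye. Load mounted and unmounted samples with 100 µM at 37°C until the signal plateaus, starting with 30 minutes. Image about 40 of each over 90 minutes in medium containing calcium. Divide luminal intensity by nearby bath intensity at the same depth, then normalize that ratio to its value when loading ended.

Finish with 30 minutes in enough EDTA to exceed the divalent cations. A steady ratio that then drops toward one indicates that the barrier was intact. Poorer retention in mounted samples would implicate mounting, and repeating the run with the bath dye washed out can expose leaks that pumping conceals.

Accumulation has limited support and is not seen consistently across laboratories, so he should first confirm it in the unmounted controls.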